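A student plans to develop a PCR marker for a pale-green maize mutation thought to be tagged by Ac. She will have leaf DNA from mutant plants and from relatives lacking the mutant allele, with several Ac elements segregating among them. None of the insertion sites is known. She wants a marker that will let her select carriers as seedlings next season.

**What must she obtain first, and does it require adapters?**

She needs the flank of an insertion that follows the mutation. Ligation or nesting would add needless steps and oligos, because two PCR rounds recover true Ac junctions. Products primed only by the degenerate primer do not take over, even in repetitive maize DNA.

**How should she run those rounds?**

She puts the same 19-base 5' tail on an outward Ac primer that anneals at 72°C and on several walkers, each continuing with ten degenerate bases and a 3' six-base palindrome. Each tube receives 30–40 ng DNA, 0.2 µM Ac primer and 0.3–0.5 µM of one walker. About 20 linear cycles annealing at 72°C precede one to three at 55–65°C. She dilutes 20- to 30-fold into a reaction with 0.4 µM tail primer for 23–29 cycles, annealing and extending at 70–72°C.

**When can she design the marker?**

She also takes each primer alone through round one and reamplifies. When only the pair gives bands, she clones and sequences those that follow the mutation, confirms that Ac continues past the primer into a flank, and places her marker primer in that flank.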